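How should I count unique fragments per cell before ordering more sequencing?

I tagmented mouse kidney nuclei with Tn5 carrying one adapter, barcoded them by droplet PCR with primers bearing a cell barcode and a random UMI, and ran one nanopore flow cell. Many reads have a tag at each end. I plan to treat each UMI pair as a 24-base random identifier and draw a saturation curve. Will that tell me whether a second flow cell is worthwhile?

Best answer: Most of those pairs, perhaps four in five, will be one 12-base UMI read twice. A strand's two adapters are complementary, so it probably folds back and copies its own barcode and UMI. These are normal reads, so keep them. Reverse-complement one tag, compare the UMIs allowing a few edits, and let matching copies correct each other. Otherwise, sequencing errors will look like new molecules. Build your curve from unique combinations of cell barcode and insertion coordinates, including unmatched and single-tag reads, because repeated priming may give one fragment several UMIs.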